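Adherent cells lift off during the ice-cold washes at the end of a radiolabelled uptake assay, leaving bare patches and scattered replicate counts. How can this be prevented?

Coat the plates with poly-D-lysine and wash more gently, using buffer that contains calcium and magnesium. That usually solves it, even for loosely attached lines such as HEK293.

1. Improve attachment first. Cover the wells with 50 to 100 µg/mL poly-D-lysine for an hour at room temperature, rinse three times with sterile water and let them dry. Collagen I is a good alternative for epithelial cells and hepatocytes.
2. Reduce the shear. Add buffer slowly down the wall with a wide-bore tip, then tilt the plate and aspirate from the edge at low vacuum. Two or three quick washes of 0.5 to 1 mL are enough for a 24-well plate. Handle a few wells at a time so that none dries out.
3. Check the buffer. Adhesion depends on divalent cations, so use HBSS or your uptake buffer with about 1 mM calcium and 0.5 to 1 mM magnesium throughout.
4. Assay at 80 to 90% confluence, about 48 hours after seeding. Overgrown monolayers peel off in sheets, while freshly plated cells have not attached firmly.

To find the cause quickly, run an unlabelled mock assay on coated and uncoated wells and look under the microscope after each step. Holes where the liquid lands or the aspirator sits indicate shear, peeling edges suggest overgrowth, and rounding before the washes points to the uptake buffer or a long preincubation.

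If cells lift only when chilled, try rapid room-temperature washes containing a transporter inhibitor, and check that the label is retained. Avoid stopping with excess unlabelled substrate if you study an exchanger, because it drives efflux. Should losses persist, run the uptake in suspension and stop by rapid filtration or spinning through oil.

Finally, lyse in 0.1 M NaOH and use part of each lysate for a BCA assay, so that counts can be normalised to protein in the same well. This corrects modest losses, but visibly stripped wells should be excluded.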